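An almost empty cell extract can suggest, wrongly, that an engineered pathway has failed. Bacteria making a fluorinated sugar phosphate from fluoride accumulate most of it in the surrounding medium, possibly because their membranes leak. An analyst who pours off the medium pours off the product.

A related loss affects short DNA purified on magnetic beads. Near 40% isopropanol, longer strands are captured efficiently, but most under 40 nucleotides remain dissolved and are discarded. An equal mixture comes out dominated by its longer members.

In each case, the target's own behaviour determines whether it reaches the fraction that is saved.

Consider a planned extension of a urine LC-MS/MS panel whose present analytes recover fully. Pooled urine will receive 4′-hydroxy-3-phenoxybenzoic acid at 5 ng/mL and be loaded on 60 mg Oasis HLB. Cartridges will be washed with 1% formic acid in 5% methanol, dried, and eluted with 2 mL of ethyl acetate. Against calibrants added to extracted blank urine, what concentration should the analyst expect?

A separation suited to one set of molecules is being applied to another, and any share that travels differently will be missing from the answer. The eluate stands for the cell pellet or bead-bound DNA, and the established analytes for the long strands. Their success cannot prevent the newcomer from reading low.

The size of the shortfall is specific to this chemistry. Expect about 0.5 ng/mL, a tenth of the input. Unlike the earlier losses, this one may lie on the solid, because HLB possibly holds the phenolic acid too tightly for ethyl acetate. Finding it in a second, methanolic elution would support that explanation.

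Raising the spike would do nothing for real samples. Bond Elut Plexa recovers this acid essentially fully, but loses most 5-hydroxy-imidacloprid, a polar neutral that HLB handles well. Compare the two across the entire panel, each with blanks and triplicate spikes before and after extraction. Choose the sorbent from those recoveries, then set spike levels using recovery multiplied by the matrix factor, which is the post-extraction spike area divided by the solvent standard area.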